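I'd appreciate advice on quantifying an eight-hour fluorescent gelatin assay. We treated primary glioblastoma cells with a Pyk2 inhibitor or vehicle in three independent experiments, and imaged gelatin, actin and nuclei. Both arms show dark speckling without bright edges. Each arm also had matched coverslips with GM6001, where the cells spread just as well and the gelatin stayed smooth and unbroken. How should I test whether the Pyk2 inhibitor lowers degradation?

The standard analysis thresholds the dark area, and its weakness is that it also counts any gelatin that cells have ripped away. That matters when a treatment changes adhesion or pulling enough to open gaps with bright, bunched margins. Such gaps should survive metalloprotease inhibition. Your GM6001 coverslips stayed intact in both arms, and your speckles have no bright margins, so the standard analysis is appropriate here.

Blind the files and correct the background identically throughout. Select a single cutoff between intact gelatin and obvious digestion, check its overlay on several images, and apply it to everything. The GM6001 images should read close to zero.

For each coverslip, calculate total dark area divided by total nuclei in the same fields. Separately, calculate the percentage of cells with actin puncta above dark spots, since the amount digested can shift while that percentage holds steady.

Finally, average each arm within each experiment and compare inhibitor with vehicle as three pairs, showing the effect size and confidence interval. You do not need an exclusion step.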